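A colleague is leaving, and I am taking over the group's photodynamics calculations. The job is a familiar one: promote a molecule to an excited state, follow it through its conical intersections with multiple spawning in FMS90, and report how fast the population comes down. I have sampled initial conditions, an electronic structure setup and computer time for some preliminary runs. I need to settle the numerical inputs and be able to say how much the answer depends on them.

My instinct is to push every threshold toward a bigger basis, but omax has no such direction. FMS90 uses it twice. At the spawning point it demands |S(parent, child)| > omax. After propagating the child back to where spawning mode began, it demands |S(child, existing)| < omax. Easing one condition tightens the other. Around 0.9 I would lose good children for being too unlike their parents, and around 0.1 I would lose them as supposed duplicates. Population could then linger upstairs while norm and energy looked perfectly healthy.

First, then, I will fix omax at 0.5 for the reported calculation. Any slower decay at an extreme value is a probable artifact, and I will count it as neither improved convergence nor uncertainty.

Second, I will run a few pilots with a low csthresh, plot the nonadiabatic coupling magnitudes, and pick a value that starts spawning as each peak begins. This deserves real effort, since csthresh can move the populations more than omax does. Here, lowering the number really does converge the result.

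Third, poptospawn stays at or below 0.01, because going above roughly 0.1 can strand excited population. I will keep the standard optimized Gaussian widths, which also matter. The time step, regularization threshold and overlap screening threshold can stay at their defaults, where small changes do little.

Fourth, I will repeat the same initial conditions with omax at 0.4 and 0.6. If the populations disagree, I will tally accepted spawns and see which condition turned the others away. If I can edit the source, I will vary the two conditions independently.

Finally, the 0.4–0.6 window is empirical and the evidence behind it is narrow, so my own check matters. Even agreement only shows stability. To judge accuracy, I will compare with exact quantum dynamics wherever I can afford it.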